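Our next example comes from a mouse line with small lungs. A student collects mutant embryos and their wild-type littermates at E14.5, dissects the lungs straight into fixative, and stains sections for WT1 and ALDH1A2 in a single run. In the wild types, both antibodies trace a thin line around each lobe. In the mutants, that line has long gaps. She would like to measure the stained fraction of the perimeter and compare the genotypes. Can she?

Yes, she can. The time to distrust this measurement is when lungs have been explanted around E12.5 and grown for about a week at an air-liquid interface. Under those conditions WT1, ALDH1A2 and the endothelial marker KDR can lose their in vivo patterns even in controls, although ACTA2, TAGLN, EMCN and POSTN keep theirs. You could not count on a mesothelial outline on any surface of such an explant, or call its absence a defect.

But her lungs went from the embryo into fixative, with no time in culture. At E14.5 both proteins are suitable mesothelial markers, and her wild types show that the staining worked.

So she proceeds as usual. She codes the slides, chooses comparable section levels, excludes torn edges and applies the same threshold to both genotypes. For each marker, she divides the stained length by the intact perimeter examined, averages the sections within each embryo, and compares the groups with embryos as replicates. A consistent reduction is evidence of a mesothelial abnormality in the mutant.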